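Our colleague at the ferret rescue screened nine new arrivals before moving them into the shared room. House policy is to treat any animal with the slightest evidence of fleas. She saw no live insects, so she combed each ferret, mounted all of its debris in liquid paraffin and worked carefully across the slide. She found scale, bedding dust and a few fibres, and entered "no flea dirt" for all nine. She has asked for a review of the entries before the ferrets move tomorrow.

Her slides make heavy contamination unlikely, but the policy concerns traces. A lone fragment is easily overlooked among dust in oil. On wet paper its blood spreads into a visible stain, which probably explains why paper detects more lightly contaminated samples in dogs.

The oiled material cannot be reused, so she should comb again, avoiding bloody crusts, remove the hair and divide the dry debris in two. She should scatter one portion on white blotting paper, add three drops of water and let it dry for ten minutes. Tapping the back of the sheet then clears the debris and exposes any reddish halos. The other portion goes into paraffin for a complete scan at ×40 total magnification. One halo or one dark red, comma-shaped or round particle counts as positive. If only the paper reacts, she should check that ferret for scratches.

Paper's advantage in dogs may not carry over to ferrets. Recording the two results separately will show her whether it adds detections here. The move should wait for both.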